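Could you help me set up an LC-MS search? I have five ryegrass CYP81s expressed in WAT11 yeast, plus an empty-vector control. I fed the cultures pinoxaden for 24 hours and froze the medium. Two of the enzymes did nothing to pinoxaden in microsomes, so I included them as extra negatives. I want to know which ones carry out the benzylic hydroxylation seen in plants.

Most people would first extract the ion for the plant's alcohol, but that trace can be blank for an active enzyme. Over a day, oxidation can continue to the carboxylic acid. Yeast reductases may not preserve the alcohol, because acid formation is effectively irreversible.

Make the acid your leading prediction. Starting from de-esterified pinoxaden ([M+H]+ 317.186), extract 347.160 for the acid, then 333.181 for the alcohol and 331.165 for the aldehyde. Expect small peaks. Require the acid to exceed empty-vector background, and confirm it by fragmentation or a standard. It then supports the initial hydroxylation, although the host may perform the later steps. The evidence for this expectation is narrow, so sample fresh cultures at 1, 3 and 6 hours to look for transient alcohol.

Treat your two extra negatives as candidates, since live cells can reveal activity that microsomes miss. Check all five enzymes with tralkoxydim, but retest any pinoxaden-negative culture in microsomes even if that control works. Where the assays disagree, match the doses and measure uptake.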